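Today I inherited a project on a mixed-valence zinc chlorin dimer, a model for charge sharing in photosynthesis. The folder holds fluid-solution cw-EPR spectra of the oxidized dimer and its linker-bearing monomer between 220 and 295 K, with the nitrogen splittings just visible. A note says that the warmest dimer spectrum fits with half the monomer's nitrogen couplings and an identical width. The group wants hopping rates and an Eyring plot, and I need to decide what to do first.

These spectra arise from a spin that feels every nucleus on its current site, including protons whose splittings merge into the line width. Each hop swaps those protons as well as the nitrogens. Averaging shrinks their width contribution by up to about 30%, while finite hopping adds 1/T₂ ≈ Δω²/(8k), with Δω the angular frequency difference between sites. The two could cancel, so the note does not tell me that exchange is fast or that nitrogen alone will do.

I therefore need frozen-solution ¹H ENDOR of both compounds first. If the spectra match, I will simulate them, adjust the DFT spin distribution as needed, and exchange the largest isotropic proton couplings alongside nitrogen. I must then refit the monomer's residual width at each temperature with negligible exchange, or I will count protons twice. With those widths fixed, only k varies.

I also need near-infrared evidence of localization, and a similarly sized delocalized dimer to flag temperatures spoiled by slow tumbling. The cancellation is a theoretical inference, so I will run proton-free fits to see my own bias.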